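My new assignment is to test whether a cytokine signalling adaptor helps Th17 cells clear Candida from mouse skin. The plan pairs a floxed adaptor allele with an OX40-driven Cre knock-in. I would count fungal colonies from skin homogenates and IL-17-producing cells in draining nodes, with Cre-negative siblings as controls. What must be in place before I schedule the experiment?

Ordinarily I would compare the siblings and blame any extra fungus on defective T cells, but that assumes the skin itself is genetically unchanged. With OX40-Cre, a Rosa26 reporter is recombined in healthy epidermis and follicles. My adaptor might disappear there too, and neither colony counts nor node responses would tell me which loss mattered.

So I'll begin with uninfected animals of both genotypes, sorting keratinocytes, T cells and B cells for quantitative PCR of the intact and deleted alleles. A deleted band from whole tail skin would be ambiguous, whereas deletion in B cells or Cre-negative siblings would make me suspect the germline.

If keratinocytes have lost the adaptor, my first attempt will be to reconstitute irradiated Cre-negative mice with mutant or control marrow, and mutants with wild-type marrow. Poor clearance tracking the graft would implicate marrow-derived cells without singling out Th17 cells. If non-T cells in skin and nodes are untouched, I can keep the sibling design. I'll hold off scheduling infections until I have that PCR.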